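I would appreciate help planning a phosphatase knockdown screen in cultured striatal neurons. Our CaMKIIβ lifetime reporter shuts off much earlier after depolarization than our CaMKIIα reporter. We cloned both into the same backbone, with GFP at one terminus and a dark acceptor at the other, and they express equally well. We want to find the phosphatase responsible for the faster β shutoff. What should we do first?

Hold the knockdown order until you know that the β reporter assembles. Your screen assumes that phosphate is removed faster, but it may never be added efficiently. Sustained activity requires phosphorylation by a neighbouring subunit, and terminal tags that suit α can leave β in smaller species. That evidence comes from cell-line extracts, so its relevance to your neurons needs testing.

1. Give sizing priority. Transfect separate HEK293 dishes with each reporter and with singly tagged α and β references. After two days, sonicate, ultracentrifuge and follow GFP fluorescence through a Superose 6 column. Excess material trailing the matching reference suggests poor assembly, provided a denaturing gel shows intact protein.

2. Image a T287A version of the β reporter, which lacks the autophosphorylation site. If your original decays just as quickly, it may have little sustained activity.

3. If sizing is abnormal, try new linkers or untagged β coexpression, then redo the column and the depolarization experiment.

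4. Start the screen only if early shutoff survives in a properly assembled reporter, and use that construct throughout.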